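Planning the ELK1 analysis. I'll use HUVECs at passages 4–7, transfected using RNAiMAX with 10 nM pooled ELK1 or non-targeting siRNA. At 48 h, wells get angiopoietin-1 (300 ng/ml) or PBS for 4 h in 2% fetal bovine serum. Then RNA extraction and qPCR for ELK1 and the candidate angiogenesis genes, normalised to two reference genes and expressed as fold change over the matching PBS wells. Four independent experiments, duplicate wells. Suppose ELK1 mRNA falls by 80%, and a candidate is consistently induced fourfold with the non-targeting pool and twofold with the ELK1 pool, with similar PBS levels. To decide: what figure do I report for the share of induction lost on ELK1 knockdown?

Could transfection stress itself be blunting the response? The non-targeting wells get the same lipid and siRNA dose and still respond fourfold, so transfection hasn't abolished induction, and any shared stress is already in the comparison. PBS levels are similar, so the fold changes can be compared directly.

No induction corresponds to onefold, so the induced increment is 4 − 1 = 3 in controls and 2 − 1 = 1 after knockdown. The share lost is (3 − 1)/3. I'll average duplicates, calculate this per experiment, and give the mean and confidence interval for n = 4. I'll report that about 67% of the induction is lost at 80% ELK1 mRNA knockdown.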